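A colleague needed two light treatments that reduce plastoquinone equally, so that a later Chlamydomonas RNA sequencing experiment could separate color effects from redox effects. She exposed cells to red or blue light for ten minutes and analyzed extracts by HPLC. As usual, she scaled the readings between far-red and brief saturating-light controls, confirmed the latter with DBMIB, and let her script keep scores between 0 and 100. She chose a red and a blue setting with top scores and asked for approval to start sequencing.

The match is not established, because the script gives the same score to everything above the bright-light control. That control saturates only rapidly accessible plastoquinone, and DBMIB agreement sets no limit on longer exposures. Expect it to reduce around half the total, while several minutes of moderate light can reduce about two-thirds. Two top scores could therefore hide a substantial redox difference, which the sequencing analysis would attribute to color.

Recover the unclipped values, choose the pair again, and confirm it as follows.

1. Collect 10–15 million cells on each glass-fiber filter. Illuminate them there for equal times, and grind them in dry-ice-cold ethyl acetate with the treatment light still on.
2. Obtain F_red from 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹. Verify it with 5 µM DBMIB added one minute earlier.
3. Obtain F_ox from ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, and verify it with 20 µM DCMU. Both references must come from this strain and growth condition. Two dark hours with aeration or anoxia give independent checks on the low and high references, respectively. The fluorescence parameter qL is unsuitable because it can stay high despite strong reduction.
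4. Divide each extract and treat one aliquot with 5 mM NaBH₄. The untreated plastoquinol signal divided by the treated signal is F, the reduced fraction of the total.
5. Match the lamps on F. Report it first, with both references and the spectrum, intensity and duration.
6. Add 100 × (F − F_ox)/(F_red − F_ox) as an index, retaining values above 100%. Propagate the reference errors, since the denominator is only around 0.3.

Overshoot probably reflects exchange with stored plastoquinone, although this has not been observed directly. If it appears, follow F and total plastoquinone per cell over time to look for gradual recruitment or synthesis.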